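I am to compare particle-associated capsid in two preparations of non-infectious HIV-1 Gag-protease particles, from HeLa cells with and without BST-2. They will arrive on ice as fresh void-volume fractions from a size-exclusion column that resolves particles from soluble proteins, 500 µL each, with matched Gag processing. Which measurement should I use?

A p24 ELISA would give me a protein total to interpret as particles. Totals like that run high when another form of the material contributes, especially if the wanted form is rare. In cleared medium from restricted cells, most p24 may be free protein, probably because it escapes tethering, making the ratio a likely lower bound. Labs disagree about that, so with medium I would check what pellets.

But that error needs free capsid in the tube, and these samples will come from the column's particle peak, with soluble protein left behind. I'll lyse equal aliquots, dilute them into the standard range, run the ordinary ELISA in duplicate, and report the ratio of particle-associated p24 in the two preparations directly.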